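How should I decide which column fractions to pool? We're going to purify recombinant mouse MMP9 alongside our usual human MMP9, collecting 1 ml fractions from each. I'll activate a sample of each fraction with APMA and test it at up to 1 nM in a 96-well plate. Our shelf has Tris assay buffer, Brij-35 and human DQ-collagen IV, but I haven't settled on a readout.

Best answer: Notice that you're adding a second species to a routine built around the first. A substrate is validated for the enzyme it was tried with, and a close relative may not cut it. When you use an assay to decide what to keep, that kind of failure makes good material look like waste.

If you reach for the collagen on your shelf, the active human fractions should show up well at 1 nM. The mouse fractions will probably all sit at the blank, and you could pour away a successful purification. That prediction comes from a reported observation, and couldn't be deduced from the enzymes' origins. The evidence is slight and the mechanism unknown, so don't assume that mouse collagen would fix it.

Mouse MMP9 can be fully capable of cutting other substrates while showing nothing on human collagen IV, so screen both columns with a sensitive quenched MMP peptide. Use 20 µM peptide, starting near 0.06 nM for human enzyme and 0.15 nM for mouse. Those are just convenient working concentrations, and don't give an activity ratio. Include no-enzyme wells, and dilute the strongest fractions until their initial rates scale with concentration. Subtract the blank slope, correct for dilution, and pool the active peak from each column. DQ-gelatin at 25 µg/ml for 30 minutes will also serve for both.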